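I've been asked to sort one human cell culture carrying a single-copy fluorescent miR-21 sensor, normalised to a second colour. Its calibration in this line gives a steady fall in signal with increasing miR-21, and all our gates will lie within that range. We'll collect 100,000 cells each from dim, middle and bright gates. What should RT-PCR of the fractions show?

This means ranking a repressor by its target's output, including at the bright end. That can fail when the middle of the scale already represents no repression. It's probably why raised and unshifted target sets in one mRNA profile go with similar miRNA abundance, although differences between the genes may contribute.

For that to happen here, the sensor would have to stop responding somewhere between my middle and bright gates. But the calibration covers both, so there's no plateau, and every cell carries the same target.

I'll read the sensor in the ordinary way, expecting most miR-21 in the dim fraction, less in the middle and least in the bright.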